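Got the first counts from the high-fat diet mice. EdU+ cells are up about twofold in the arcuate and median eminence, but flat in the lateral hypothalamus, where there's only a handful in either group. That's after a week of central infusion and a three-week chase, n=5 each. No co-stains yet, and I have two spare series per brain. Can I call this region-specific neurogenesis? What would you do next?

Not yet. You have more EdU+ cells in the arcuate and median eminence, but many could be microglia or oligodendrocyte lineage cells, both of which respond to a high-fat diet. Regional specificity is also unproven, because a handful of lateral hypothalamic cells cannot reveal a twofold change, and that area probably saw less EdU from a ventricular infusion.

I'd use one series for EdU with HuC/D and Olig2. HuC/D is preferable because NeuN is weak in some arcuate neurons. Use the second for EdU with Iba1 and Sox2, identifying tanycytes by their position along the ventricle and astrocytes provisionally as parenchymal Sox2+ cells. Test the panels on spare tissue first, and do the click reaction before the antibodies.

Score blind from confocal stacks at about 1 µm steps, checking orthogonal views, since satellite glia pressed against neurons are the classic false positive. Aim for at least 50 to 100 EdU+ cells per animal where available, and report double-labeled cells per mouse, keeping arcuate and median eminence separate. Specificity needs a diet by region interaction in a count model that accounts for animal.

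If labeled neurons increase, confirm with systemic EdU and a longer chase of six weeks or so, or with tanycyte lineage tracing. If the extra cells are glia, report diet-induced gliogenesis or microglial expansion, whichever the markers support.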